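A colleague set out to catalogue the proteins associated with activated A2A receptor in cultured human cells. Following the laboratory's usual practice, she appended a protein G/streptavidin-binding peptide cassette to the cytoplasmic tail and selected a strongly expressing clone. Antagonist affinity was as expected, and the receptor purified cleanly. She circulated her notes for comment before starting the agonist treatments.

These checks show that the receptor folds and can be recovered, but leave signalling untested. With this cassette at its C-terminus, A2A can bind antagonist normally while its agonist EC50 for cAMP is about twenty times too high. Interference with Gs is the likely explanation, though it is inferred. Choosing a strong expresser adds risk, because spare receptors can disguise the defect.

She should rebuild the fusion with two protein G domains, a TEV site and streptavidin-binding peptide ahead of the intact receptor. Tagged this way, A2A produces cAMP like wild type. Neither the length of the tail nor the short N-terminus without a signal peptide justifies the original placement.

She should then measure Kd and Bmax in roughly three stable clones, pair them with equally expressing untagged lines, and collect full CGS21680 concentration-response curves. The acceptance criterion is a tagged-to-untagged EC50 ratio near one, given clone variability, with a similar maximum. This advice rests on human A2A in HEK293 cells. For an untested receptor, she should compare both ends directly.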